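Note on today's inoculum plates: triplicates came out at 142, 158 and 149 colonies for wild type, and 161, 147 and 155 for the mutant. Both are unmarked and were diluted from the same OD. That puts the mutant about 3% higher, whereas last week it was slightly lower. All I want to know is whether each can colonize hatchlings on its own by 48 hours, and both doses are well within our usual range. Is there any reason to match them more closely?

No, these are matched as closely as I can measure. The means are about 150 colonies for wild type and 154 for the mutant, and counting noise alone is roughly 12 colonies per plate at this density. A gap of four or five is well inside that, and the mutant being slightly lower last week is just what I'd expect from chance.

Even a real 3% difference wouldn't matter for this question. Each strain goes into its own group of hatchlings, both doses are in our usual range, and I'm only asking whether each has colonized by 48 hours. The exact input would matter more for a competition or a dose-response experiment, and even in a competition I'd correct for the measured starting ratio.

So I'll keep diluting from the same OD, record the CFU per ml for each inoculum, and carry on. At 48 hours I'll score the fraction of animals colonized, with uninoculated hatchlings as the negative control. Since the strains are unmarked, I'll keep their bowls and pipettes separate, because plating wouldn't reveal a mix-up. If any mutant animals are dark, I'll plate their homogenates before calling them uncolonized, in case the bacteria are present but dim.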